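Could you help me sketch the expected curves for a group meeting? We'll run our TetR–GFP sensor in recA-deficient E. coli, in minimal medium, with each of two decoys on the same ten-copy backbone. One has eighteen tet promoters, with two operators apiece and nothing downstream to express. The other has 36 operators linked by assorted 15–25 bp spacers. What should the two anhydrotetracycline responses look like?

On paper, each gives you 360 sites per cell, but those sites have different neighbours. Such arithmetic gives an upper limit on binding. The share of it that is used can fall when a second process operates on the same DNA.

In your first decoy, that process would be transcription initiation, which carries on with nothing to express. Its interference with TetR is plausible but unproven, and your arrays differ in spacing too. If you drew overlapping curves, you might later mistake a real gap between them for a cloning error.

Although the cause is unsettled, the ranking for TetR in E. coli is known: bare operators sequester more than the same number in promoters. Draw the spacer array's curve with a higher baseline, a midpoint further left and a smaller fold induction. Put the promoter array between that curve and the empty backbone's, and leave the gaps unnumbered, since their size can't be predicted. When you run all three, include zero inducer and enough low doses to capture the bare array's baseline before its curve begins to rise.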